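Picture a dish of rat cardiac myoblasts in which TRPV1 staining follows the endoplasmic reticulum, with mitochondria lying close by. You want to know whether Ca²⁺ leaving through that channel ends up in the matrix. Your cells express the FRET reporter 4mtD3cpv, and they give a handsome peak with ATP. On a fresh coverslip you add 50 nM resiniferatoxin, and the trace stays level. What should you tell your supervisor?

Say that the question is still open. First, you may not have opened the channel. TRPV1 in the ER can require around 10 µM resiniferatoxin, so titrate while watching an ER sensor.

Even then, your reporter may see nothing. ATP releases a flood, but this channel releases a trickle, and SERCA keeps pumping it back. The matrix barely rises from 0.1 µM, while your sensor is half occupied at about 0.6. Choose mito-R-GECO1, reportedly half occupied near 0.14. Here, sensitivity is worth more than a ratio.

Take a frame every five seconds in Ca²⁺-free buffer with 1 mM EGTA. Record a baseline, add agonist for several minutes, and end with 1 µM ionomycin. Subtract background, divide the fluorescence change by the baseline, and compare with vehicle. Do not preincubate, because by thirty minutes the rise has become a fall.

This advice rests on one cell line and one agonist, so try both sensors yourself. Confirm that an antagonist blocks the response, and check matrix pH, since alkalinization also brightens the red probe.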